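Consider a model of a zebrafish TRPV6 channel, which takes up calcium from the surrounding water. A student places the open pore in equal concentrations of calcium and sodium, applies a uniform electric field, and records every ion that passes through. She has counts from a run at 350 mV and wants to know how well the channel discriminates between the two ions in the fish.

Each count is, on average, a rate multiplied by the run time, so the count ratio estimates k(Ca)/k(Na). It transfers between voltages only if both rates change by the same factor.

In a pore that selects by blocking, they need not. Calcium advances when an incoming ion pushes a resident one through, while sodium must bypass the residents or await a vacancy. Write each rate roughly as k = A exp(−B/RT), where B is its barrier. The ratio then varies as exp[(B(Na) − B(Ca))/RT].

Each additional 100 mV supplies about 10 kJ/mol per elementary charge. At RT near 2.5 kJ/mol, narrowing the barrier gap by just 6 kJ/mol cuts the ratio about tenfold. This argument shows plausibility, but the actual mechanism is unestablished.

The student should therefore calculate V = fELz from her charge-scaling factor, input field and box height, and rerun at about 100 mV or less with longer replicates. She should report counting intervals and compare channels only at matched V. Simulated CaV1 selectivity can vanish by 200 mV, but her channel's threshold may differ, so she should keep both series separate and compare them.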